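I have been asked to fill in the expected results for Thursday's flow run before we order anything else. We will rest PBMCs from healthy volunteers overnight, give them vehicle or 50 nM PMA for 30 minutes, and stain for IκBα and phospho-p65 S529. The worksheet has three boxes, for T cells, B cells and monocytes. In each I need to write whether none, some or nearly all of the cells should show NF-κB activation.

The readout is signaling at 30 minutes, so the ionomycin requirement I know from cytokine assays doesn't carry over. PMA activates protein kinase C, which can drive IκB kinase without an ionophore. Writing "some" for T cells would underestimate them.

I'll enter nearly all for both T and B cells, and no robust response for monocytes, which need an LPS tube. Against its own vehicle, each lymphocyte peak should move left for IκBα and right for phospho-p65. This expectation rests on few donors, so I'll pilot the shift sizes.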